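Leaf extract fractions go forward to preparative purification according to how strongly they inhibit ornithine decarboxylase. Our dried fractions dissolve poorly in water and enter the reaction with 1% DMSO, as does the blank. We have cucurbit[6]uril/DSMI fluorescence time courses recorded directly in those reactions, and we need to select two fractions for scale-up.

1. Rerun the reactions without reporter, then dilute timed aliquots at least 200-fold into it and read promptly. At 1%, DMSO evicts most dye from cucurbit[6]uril, a loss no blank can repair. Dilution brings it to 0.005% or less.

2. Confirm that diluted vehicle preserves brightness and the putrescine response, because evidence for this threshold is sparse.

3. Read putrescine standards with matched substrate and solvent, because dilution may leave too little product to detect.

4. Select the fractions that suppress product formation most, after testing each without enzyme to exclude reporter effects.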